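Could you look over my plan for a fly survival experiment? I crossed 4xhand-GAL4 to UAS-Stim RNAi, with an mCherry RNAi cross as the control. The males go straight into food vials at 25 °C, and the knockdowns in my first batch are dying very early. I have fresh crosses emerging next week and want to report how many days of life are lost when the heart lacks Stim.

Ordinarily you would subtract the medians of intact flies, but here that can inflate the cardiac deficit roughly 2.5-fold. This knockdown also damages wings, probably because hand is expressed in the wing hearts. Damaged wings may trap flies in food, a hazard your controls escape.

On the day of eclosion, cut both wings off every knockdown and control fly, however normal they look, with matched anesthesia. Report the wingless control median minus the wingless knockdown median. Evidence for the inflation's size is limited, so keep winged groups alongside. Cross-check with tinC-GAL4, which spares the wings.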